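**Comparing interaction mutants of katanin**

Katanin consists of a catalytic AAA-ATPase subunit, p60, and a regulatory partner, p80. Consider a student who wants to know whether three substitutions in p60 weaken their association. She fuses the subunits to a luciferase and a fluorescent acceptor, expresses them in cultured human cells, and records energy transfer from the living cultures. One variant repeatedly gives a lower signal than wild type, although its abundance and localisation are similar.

Purified AAA-ATPase variants can gain or lose apparent defects according to the nucleotide present during isolation, which is why they are prepared both with and without ADP. These proteins, however, never leave the cell or its nucleotide supply, so they have no purification history to control.

The student should make the usual comparison. She subtracts the donor-only background, includes a noninteracting control, and compares variants with wild type at matched acceptor-to-donor ratios across independent transfections. A consistently lower signal supports weaker association in cells, subject to the usual caveat that tag orientation also affects energy transfer.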